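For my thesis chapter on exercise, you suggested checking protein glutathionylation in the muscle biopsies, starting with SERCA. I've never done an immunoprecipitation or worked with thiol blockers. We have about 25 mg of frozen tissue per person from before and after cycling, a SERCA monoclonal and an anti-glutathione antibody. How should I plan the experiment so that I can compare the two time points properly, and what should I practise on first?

I'd block free thiols during homogenization, immunoprecipitate SERCA, and measure glutathione signal relative to recovered SERCA, always processing each person's pair together. Practise first on rodent or spare human muscle, because 25 mg allows few attempts and the endogenous signal may be faint.

1. Start with an ordinary SERCA Western, then practise the IP until recovery is consistent. Check your antibody's isoform, since SERCA1 predominates in fast fibres and SERCA2a in slow fibres.
2. Make a positive control by treating unblocked practice homogenate with 1 mM GSH plus 1 mM diamide for 15 minutes, then adding NEM. Treat some eluate with 50 mM DTT, which should remove the signal.
3. Powder about 10 mg of frozen tissue and homogenize in 20 volumes of cold buffer at pH 7 containing 150 mM NaCl, 1 mM EDTA, protease inhibitors and 25 to 50 mM fresh NEM. NEM prevents artificial thiol exchange but is toxic, so weigh it in a hood. Keep reducing agents out.
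4. Add 1% Triton X-100, mix cold for 30 minutes, clarify and desalt. Measure protein and save some input.
5. Incubate 300 to 500 µg protein with 2 to 4 µg antibody overnight at 4 °C, capture on protein G beads for 2 hours, and wash four times. Include an isotype control.
6. Elute in non-reducing sample buffer at 37 °C for 30 minutes, since boiling aggregates SERCA. Run pairs side by side on a 7.5% gel.
7. Detect glutathione and SERCA at about 110 kDa, using separate colours or duplicate blots. Crosslinking the antibody to the beads reduces interference from intact IgG nearby.

Code the samples, put a pooled reference on every gel, and analyse the log ratios with a paired test. Only start the biopsies once untreated practice muscle gives a repeatable, DTT-sensitive band. If only the positive control works, try glutaredoxin-based biotin labelling or a mass spectrometry facility.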